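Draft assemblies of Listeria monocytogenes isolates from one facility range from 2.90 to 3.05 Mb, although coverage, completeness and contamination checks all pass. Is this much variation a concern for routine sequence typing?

No, that spread is normal. L. monocytogenes genomes generally run from about 2.8 to 3.2 Mb, and with your quality checks passing, you can go ahead with typing.

A difference of 150 kb is easily explained by accessory DNA. Prophages are often around 40 kb each, and isolates can carry several, while plasmids commonly add tens of kilobases to 100 kb or so. Draft assemblies also vary a little in how repeats collapse and which short contigs are retained. Even isolates of the same sequence type from one facility can differ this much.

Seven-gene MLST and cgMLST use conserved loci, so those gains and losses have little or no effect on the calls. Run the assemblies against the Institut Pasteur schemes as usual, looking for seven complete, unambiguous alleles for MLST and at least 95% of the 1,748 loci called for cgMLST. If you're asking whether a strain persists in the facility, use the cgMLST distances, where seven or fewer allele differences is the usual cluster threshold. A size difference alone is no reason to separate otherwise matching isolates.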